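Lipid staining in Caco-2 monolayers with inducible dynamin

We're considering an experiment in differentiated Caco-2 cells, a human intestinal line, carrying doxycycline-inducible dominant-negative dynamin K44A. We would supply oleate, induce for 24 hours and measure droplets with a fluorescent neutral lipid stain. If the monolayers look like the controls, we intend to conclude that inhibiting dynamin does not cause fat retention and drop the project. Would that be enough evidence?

Best answer: A quick negative could confuse "no extra fat now" with "no extra fat at any point." The two differ in second instar Drosophila larvae. Inducing dominant-negative dynamin in their absorptive gut cells packs most of the posterior midgut with droplets by 6 hours, yet scarcely any are left at 24. Whether Caco-2 cells follow that course can't be inferred from flies. If they do, your endpoint would lead you to abandon a real effect.

Before committing the main batch, fix parallel wells at 0, 6 and 24 hours. At each time, include cells lacking the mutant dynamin that receive identical doxycycline and oleate. Stain and image everything with the same settings.

If droplets rise above controls and then recede, use the early time. If they remain elevated, keep 24 hours. If controls change equally, examine the medium and treatment. If nothing accumulates, verify expression and try 3 and 12 hours. Make your decision about the project from that series, and harvest the main experiment when it shows loading.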